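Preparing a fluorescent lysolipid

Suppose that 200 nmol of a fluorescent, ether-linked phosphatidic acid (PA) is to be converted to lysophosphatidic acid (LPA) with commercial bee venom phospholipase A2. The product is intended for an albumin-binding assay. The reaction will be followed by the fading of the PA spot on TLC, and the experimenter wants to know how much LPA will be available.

Isolate the LPA and measure it by phosphate assay. Such digests can also contain a product migrating as monoglyceride, so PA consumption may overstate the yield. A 32P tracer would miss this phosphate-free lipid.

To check composition, run extracts of PA incubated with and without enzyme in hexane/diethyl ether/acetic acid (60:40:1), then stain with primuline. Include the smallest amount of monoglyceride standard that would affect binding; it must show clear of the origin. If neither extract contains monoglyceride, proceed. If both do, examine the substrate and handling. If only the digest does, use only purified LPA for binding.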